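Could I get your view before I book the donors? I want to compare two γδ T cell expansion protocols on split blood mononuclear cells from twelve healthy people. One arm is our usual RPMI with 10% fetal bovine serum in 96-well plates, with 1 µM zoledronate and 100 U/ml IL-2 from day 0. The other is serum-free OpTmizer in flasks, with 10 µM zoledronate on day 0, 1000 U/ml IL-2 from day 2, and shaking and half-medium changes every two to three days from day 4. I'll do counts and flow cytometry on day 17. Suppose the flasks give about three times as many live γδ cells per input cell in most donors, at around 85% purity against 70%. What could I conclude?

Let's put the two arms side by side. We are changing medium, serum, vessel, zoledronate dose, IL-2 dose and timing, agitation and feeding together. That would stop us crediting any single ingredient, but our question is which whole protocol performs better, and splitting each donor's cells tests that directly while controlling for their starting γδ frequency.

Could the gain be an illusion of purity? Higher zoledronate can harm other cells and raise the γδ percentage without producing more γδ cells. But we are counting live γδ cells per input cell, so that cannot explain the yield. In fact, three times the γδ cells at 85% rather than 70% implies about 2.5 times as many live cells overall. Provided we account for any cells removed during splitting, ordinary counting and harvesting errors are far too small to create that difference.

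We might also wonder whether the small wells become crowded or depleted by day 17. They could, and that might explain a good part of the gap. If we maintain them as we normally do, though, that limit is a real feature of our usual protocol. It only means that we should tie the claim to day 17, without assuming the same advantage at an earlier harvest.

So we could conclude that, in most healthy donors, the flask protocol as a whole gives about threefold more live γδ cells at day 17, with purity about 15 percentage points higher. Given zoledronate stimulation, we would expect these to be mainly Vγ9Vδ2 cells. We would not yet know which change was responsible, whether the cells kill as well, or whether patient samples would behave similarly. For choosing a protocol on yield and purity, the design is sound, and I would book the donors.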